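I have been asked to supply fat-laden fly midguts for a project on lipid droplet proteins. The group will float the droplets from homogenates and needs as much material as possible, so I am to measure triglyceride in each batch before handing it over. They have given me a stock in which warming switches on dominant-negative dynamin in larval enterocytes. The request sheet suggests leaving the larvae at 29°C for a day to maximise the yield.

I need to catch these guts while they are full. A day sounds productive, but this block only loads them briefly. Droplets accumulate over 3 to 6 hours and are much depleted by 24, possibly because the cells also stop taking lipid in. I could end up with no more material than wild-type guts would give. I will therefore dissect each batch about 6 hours after warming. Since that timing comes from qualitative images of second instars, I will first stain a few guts at 3, 6 and 9 hours to check it.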